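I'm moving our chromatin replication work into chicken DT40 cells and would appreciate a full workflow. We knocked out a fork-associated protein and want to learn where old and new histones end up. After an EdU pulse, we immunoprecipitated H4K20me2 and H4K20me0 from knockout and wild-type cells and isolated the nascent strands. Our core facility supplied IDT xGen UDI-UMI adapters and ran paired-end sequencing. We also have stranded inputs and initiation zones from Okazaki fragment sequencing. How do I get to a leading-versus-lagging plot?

The decision that matters most is the order of subtraction. You might expect read 1 to match the nascent strand, as generic adapter diagrams imply. Yet SCAR-seq with your adapters is reported to deliver its complement, so the standard calculation would reverse your conclusion.

1. Align and deduplicate the reads. Call a fragment F if read 1 maps forward and R if it maps in reverse. Ask the core whether its software exchanges strands, because two corrections cancel.
2. Express each strand as counts per million in 1 kb windows, then average across 30 windows on either side.
3. Subtract the corresponding stranded input, replacing negative values with zero.
4. Drop windows in which both strands are under 0.3 counts per million. This cutoff and the window settings come from mouse stem cells, so check that they suit your coverage.
5. Calculate **(R − F)/(R + F)**, which is the standard score multiplied by −1. Positive now means more signal on nascent forward DNA.
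6. Plot the mean around your initiation zones. Negative on the left with positive on the right means leading, and the opposite means lagging.
7. Anchor the plot with a sample whose answer you know. Borrow MCM2-2A mouse stem cells and take H4K20me2 through identical library preparation and code, using mouse initiation zones. It should strongly favour leading. If it is mirrored, fix the sign for every sample.

That control has the final say, as the inversion was reported without a mechanism or a side-by-side adapter test. Seeing your two marks go in opposite directions cannot replace it, and neither can a balanced wild type. Both would look just as convincing upside down.

Finally, the plot shows only each strand's share. To learn whether the knockout actually loses old histones, add spike-in-normalised ChOR-seq for the parental mark.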